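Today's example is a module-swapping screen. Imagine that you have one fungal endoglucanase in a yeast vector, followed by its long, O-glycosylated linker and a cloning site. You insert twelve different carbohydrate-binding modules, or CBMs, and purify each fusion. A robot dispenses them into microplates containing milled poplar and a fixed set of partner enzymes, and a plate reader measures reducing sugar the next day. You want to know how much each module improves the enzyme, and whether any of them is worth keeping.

Most of you would take the protein from the vector with no insert as your baseline. But look at what it ends in: a glycosylated linker with nothing attached. Such a tail can leave an enzyme worse on biomass than having no tail at all. Every module would then get undeserved credit, perhaps by a factor of several, and your baseline could still pass its stability and soluble-substrate tests.

So put a second baseline on the plate, the catalytic core alone, made in the same yeast. End it a few residues past its last helix, since cutting too close may weaken the fold. Measure melting temperatures and incubate well below the lowest.

Now have the robot cover at least a hundredfold span of molar doses, and read off the dose each protein needs to reach the same sugar yield. Divide the core's dose by a fusion's dose, and you have the net gain from that module and linker. Divide the tailed baseline's dose by the core's, and you have the tail's effect.

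Not every lab sees a penalty, so check at several yields, with error bars. If that second ratio is clearly above one, lead with the gains over the core, and show both ratios.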